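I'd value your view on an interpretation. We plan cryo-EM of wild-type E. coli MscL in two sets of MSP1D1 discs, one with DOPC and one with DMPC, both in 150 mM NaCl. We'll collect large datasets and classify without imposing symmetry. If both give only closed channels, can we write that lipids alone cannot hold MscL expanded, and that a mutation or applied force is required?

A referee's first thought would be that symmetry averaging erased an irregular state, but your classification imposes none.

My concern is that your claim treats one condition as the strongest possible test, on the strength of how the material behaves in bulk. Shrink a material to a few molecular layers within a frame, and the order of effectiveness can change. DMPC looks like a strong push toward flattening in a liposome, but inside a scaffold it needn't be. Two closed maps would lead you to declare impossible something that can be done.

Lipid choice alone does expand MscL in discs, and the lipid that does it is one that thickness would rule out: long, saturated DSPC. It may leave discs short of lipid and hence under tension, though that hasn't been established.

Restrict any negative claim to the two lipids tested, and add DSPC. Start at a 1:1:80 ratio of channel to scaffold to lipid, with 40 minutes at room temperature, some 30 degrees below its melting point, and overnight detergent removal at 4 °C. Screen spin-labeled samples against DOPC by DEER before booking more imaging. Then collect generously, since expanded particles are heterogeneous, and look for flattened side views and wider pores.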